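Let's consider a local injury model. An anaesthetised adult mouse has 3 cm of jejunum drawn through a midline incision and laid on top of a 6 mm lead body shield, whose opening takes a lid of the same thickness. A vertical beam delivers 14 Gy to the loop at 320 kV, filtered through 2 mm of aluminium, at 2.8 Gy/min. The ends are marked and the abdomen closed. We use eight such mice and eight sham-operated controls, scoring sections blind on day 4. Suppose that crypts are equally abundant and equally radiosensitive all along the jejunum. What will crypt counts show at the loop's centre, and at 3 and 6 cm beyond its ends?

We first work out the dose at each site. The loop receives 14 Gy in five minutes, enough to sterilise most crypt stem cells. The epithelium turns over in a few days, so by day 4 the sterilised crypts will have largely disappeared, while those retaining a viable clonogenic cell will have grown into large regenerative foci.

The sites 3 and 6 cm beyond the ends lie inside the abdomen, beneath the shield. We might wonder whether a 320 kV beam penetrates enough to injure them too. However, 6 mm of lead transmits roughly one per cent or less of this lightly filtered beam, and the lid gives the opening the same protection. Allowing for scatter and the small gap where the bowel passes through, we expect a few tenths of a gray at most. That may cause some early apoptosis, but eliminating a crypt requires killing all its clonogenic cells, and counts scarcely fall until doses approach roughly 8 Gy. The shams account for any effects of anaesthesia and handling.

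We therefore expect severe crypt loss at the loop's centre, with only a minority of the sham number remaining, mostly as enlarged regenerating crypts. At both 3 and 6 cm beyond either end, counts will be essentially the same as in the shams, with no meaningful gradient between the two distances.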